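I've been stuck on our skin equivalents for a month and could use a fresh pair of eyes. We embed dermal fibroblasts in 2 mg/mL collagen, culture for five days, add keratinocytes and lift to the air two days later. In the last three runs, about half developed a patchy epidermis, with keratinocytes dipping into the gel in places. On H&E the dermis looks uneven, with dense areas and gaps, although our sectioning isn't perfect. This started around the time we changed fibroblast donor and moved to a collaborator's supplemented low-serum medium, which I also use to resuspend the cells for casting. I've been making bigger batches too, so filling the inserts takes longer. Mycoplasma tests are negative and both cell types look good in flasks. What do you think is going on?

My best bet is that the collagen starts setting while you fill the bigger batches. Pipetting partly gelled collagen leaves clumps and weak spots that keratinocytes drop into, and it would explain why only about half fail. I'd consider the causes in this order:

- If it's casting time, the last inserts filled should be worst. Keep everything on ice, neutralize only what you can dispense in five minutes, add the cells last and remix gently so they don't settle.

- The new medium could be changing the gel itself. Check for heparin, which is in some low-serum supplements and alters collagen fibril assembly even at low concentrations. FGF and EGF can also increase collagen breakdown during culture. Resuspend in your old medium or plain DMEM for casting. If you use the new medium after lifting, check that calcium is about 1.2 to 1.8 mM for stratification.

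- The new donor may contract or degrade collagen more aggressively. Match the passage to your good runs and try half the cell density or 3 mg/mL collagen.

The quickest check takes an afternoon. Cast cell-free gels with each medium, both immediately and after your longest filling delay, then compare them unfixed by phase contrast or confocal reflectance. Patchiness only in late gels implicates timing, while patchiness in promptly cast new-medium gels implicates the medium. This also takes sectioning out of the picture, since collagen gels tear easily and some of your gaps may be artifacts.

If all those gels look uniform, cross old and new donor with old and new culture medium, using three promptly cast inserts each. Photograph them after setting and on day five, because unevenness that develops in between points to remodeling. If the dermis stays even but the epidermis still fails, check for medium pooling on top after the lift and try earlier-passage keratinocytes.

If you need usable constructs in the meantime, return to small batches and the old medium, and number the inserts in filling order.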